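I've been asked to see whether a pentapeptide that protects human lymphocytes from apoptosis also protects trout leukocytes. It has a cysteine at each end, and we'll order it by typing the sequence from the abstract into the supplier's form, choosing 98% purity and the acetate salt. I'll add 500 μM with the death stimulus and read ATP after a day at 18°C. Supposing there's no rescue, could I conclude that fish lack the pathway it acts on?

The usual worry with this much peptide is leftover trifluoroacetate, but ordering the acetate salt deals with that.

What bothers me is that I'm identifying someone else's reagent by its short name. Abbreviations drop chemical details, suppliers fill the gaps with their defaults, and so two labs can use one name for different compounds. I could be changing the reagent along with the species.

Here the missing detail is the ends. Papers often print a capped peptide as a bare sequence, whereas our order will arrive with a free amine and a free carboxyl group. In lymphocytes, a short peptide with terminal cysteines can protect when capped and do severe damage when uncapped. The evidence for that damage is thin, and for trout it's only a suspicion. Still, toxicity would pull ATP down, and I'd be blaming fish biology for our order form. So no, that conclusion wouldn't follow.

I'll look up the termini in the full methods, order the peptide N-acetylated and C-amidated, and check for Ac- and -NH2 on the certificate. After reducing it, I'll titrate it alone from 10 to 600 μM, in our medium at our cell density for the full day, matching reductant carryover in the controls. Only doses leaving about 90% viability or better will go into the protection test.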